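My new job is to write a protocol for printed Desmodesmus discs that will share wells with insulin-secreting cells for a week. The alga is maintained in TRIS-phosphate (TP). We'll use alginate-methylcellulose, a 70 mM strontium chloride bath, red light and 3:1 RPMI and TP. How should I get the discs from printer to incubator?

The undecided stretch takes cells out of a fabrication solution and into a medium meant chiefly for something else. Checking ingredients won't cover that, because survival can depend on the order of exposures, and an injury needn't show on the day. If I simply swap strontium for the blend, I could pass green discs as sound and lose the week.

That can happen with the related Scenedesmus, which dies over days unless it first has about five minutes in TP. A dip is nearly useless. With no known explanation, I can only suspect the same of Desmodesmus, and can't assume that buffer would do.

My first run will therefore include unsoaked and TP-only discs, with photosynthetic yield read on days one, four and seven. The provisional protocol is to crosslink for ten minutes, drain, submerge at once in TP for five minutes, then change to the blend.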